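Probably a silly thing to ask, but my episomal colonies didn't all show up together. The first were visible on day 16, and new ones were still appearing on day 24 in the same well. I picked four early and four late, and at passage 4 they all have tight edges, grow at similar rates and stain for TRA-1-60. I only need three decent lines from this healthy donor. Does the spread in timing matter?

No, the spread doesn't matter here. Colonies appearing between days 16 and 24 are normal for episomal reprogramming, because cells receive different amounts of plasmid and complete the process at different rates. The day a colony appeared is a poor guide to its quality once it is established, and your early and late picks are behaving alike.

The one small catch is that a late colony can be a satellite shed from an earlier one in the same well, so two picks may be siblings. If you need independent clones, favour ones from different wells or the early picks that were well separated. Otherwise, choose those that are easiest to maintain and show the least spontaneous differentiation.

I'd freeze two or three vials of all eight now, then carry five forward so that you have room to lose a couple. At around passage 10, test for residual plasmid by PCR for EBNA1 or oriP, with diluted plasmid as a positive control. If a clone is still positive, retest it after another three to five passages. A signal that persists suggests integration or stubborn retention, and thawing a spare is usually easier than subcloning.

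For the plasmid-free clones, get a karyotype or SNP array, match the STR profile to the donor and test for mycoplasma. Doing the plasmid PCR first saves paying for these on lines you would discard. Then confirm OCT4 or NANOG expression and differentiation into all three germ layers. If you have a particular cell type in mind, a small trial of that protocol is the best tiebreaker.

Bank about ten vials of each of your final three close to the passage you tested, and thaw one to check recovery before letting the other cultures go.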